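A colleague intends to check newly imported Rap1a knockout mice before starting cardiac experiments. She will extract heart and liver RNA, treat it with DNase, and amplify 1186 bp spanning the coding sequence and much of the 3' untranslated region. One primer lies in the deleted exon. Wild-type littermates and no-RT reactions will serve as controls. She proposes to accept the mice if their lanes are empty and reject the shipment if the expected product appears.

The rejection rule needs changing, because it would reject correctly targeted animals. Mouse Rap1a has two retrocopies, DNA versions of its spliced message located elsewhere in the genome. Both are transcribed, both carry her primer sites, and neither is removed by the knockout. She should expect a product from true mutants in multiple tissues.

Her controls are worth keeping, but they guard against DNA carryover, and this signal comes from RNA. Moving a primer across an exon junction would not help either, since the copies have the junctions too.

I recommend the following revision, in which the digest is the essential addition.

First, she should query mouse genome assemblies with the spliced Rap1a sequence and mark the bases that distinguish the intronless hits within her amplicon. A copy's absence from the reference assembly or an expression database is no reason to dismiss it.

Second, she should run the RT-PCR as proposed and also amplify a verified Rap1a cDNA clone, handled separately, to obtain pure parental product.

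Third, she should incubate part of each product with NlaIV and load it next to the untreated remainder. The parent yields pieces of 973 and 213 bp, while the two copies stay together in the uncut band.

Fourth, she should read the controls. The clone's product must be fully cleaved, or the digestion needs repeating. Wild-type tissue should display both pieces along with uncut material. Some of that material can be resistant parent-copy heteroduplex, so an unclear mutant sample should be cloned and sequenced alongside wild type.

Finally, she should judge the mice by the two parental pieces. If a mutant has them, she should regenotype it and repeat with fresh RNA to separate a mix-up or contamination from incomplete deletion. If they occur only in the wild-type animals, she should accept the shipment.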